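The exon junction complex, a cluster of proteins deposited during RNA splicing, closes around its RNA like a padlock. Once shut, it withstands a detergent that removes looser proteins, so researchers can recover it without chemically fastening it down.

Something already secured can often endure a treatment that we would expect to sweep it away.

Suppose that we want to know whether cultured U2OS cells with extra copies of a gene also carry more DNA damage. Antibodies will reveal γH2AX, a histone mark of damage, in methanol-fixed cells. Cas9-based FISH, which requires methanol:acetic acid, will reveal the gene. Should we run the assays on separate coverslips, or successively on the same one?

Separation appeals because one procedure looks likely to wipe out the other. But the acid, like the detergent, can meet a structure that is already assembled, in this case antibodies on their targets. Presuming them lost would leave us with two averages and no way to connect damage and copy number within a cell.

Use one coverslip, antibodies first. The acid largely abolishes histone staining if it precedes them, but completed staining can survive with no crosslinker, possibly because it precipitates in place. Spot counts stay similar, though contrast and measured overlap between markers can fall.

Finish both antibody layers, then apply 1:1 methanol:acetic acid for 20 minutes at −20°C. Not every laboratory finds the same retention, so first confirm that deliberately damaged cells give similar counts after methanol alone and after the entire procedure.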